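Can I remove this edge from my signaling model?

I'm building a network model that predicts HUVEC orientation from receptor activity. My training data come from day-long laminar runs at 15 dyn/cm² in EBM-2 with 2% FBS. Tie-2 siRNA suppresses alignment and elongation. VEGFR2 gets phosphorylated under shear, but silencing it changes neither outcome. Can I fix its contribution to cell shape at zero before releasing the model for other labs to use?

All your training data come from EBM-2 with 2% serum, where exactly that pattern is expected. In M199, VEGFR2 silencing impairs both outcomes, even without growth supplements. A universal zero would give wrong predictions to anyone perfusing with M199, and cross-validation on your present data would never reveal it.

Make basal medium an input, and obtain data to fit it:

1. Run control, VEGFR2 and Tie-2 siRNAs in each base with shared donors, 2% FBS and your current shear. Change medium four hours beforehand.
2. Reduce each channel to its mean major/minor axis ratio and its parallel and perpendicular fractions, using ellipses from over 500 VE-cadherin outlines in five or more fields.
3. Fit `outcome ~ siRNA * medium + donor`, and use the interaction to decide whether VEGFR2 needs separate weights.

Expect Tie-2 to matter in both. Don't set weights from phosphorylation, because an activated receptor may still be unnecessary.

The medium effect is unexplained and thinly replicated. Until you have checked it, release the model for low-serum EBM-2 only. Complete EGM-2, disturbed flow and living vessels would each need their own validation.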